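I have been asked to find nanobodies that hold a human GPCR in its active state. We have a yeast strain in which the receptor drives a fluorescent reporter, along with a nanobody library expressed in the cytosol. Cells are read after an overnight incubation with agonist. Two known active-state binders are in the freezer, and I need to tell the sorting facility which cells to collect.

My instinct says dim cells, since these binders occupy the G protein pocket. But human receptors often reach the yeast surface poorly, and a coexpressed stabilizer can apparently chaperone more of them there. That gain can outweigh competition, raising agonist-driven output twofold to over tenfold with baseline unchanged. Other pairs do inhibit, and the evidence for enhancement is narrow. So I will first compare both known binders with an irrelevant nanobody at zero and maximal agonist. If they enhance, I collect bright cells with agonist, then keep those at baseline without it. If they inhibit, I collect dim cells.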